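You see a small mouse pup with high stress hormone, you hear that it was separated from its mother and weaned early, and you blame the separation. But ask what it eats. Such pups stay near normal on moist chow. On recovery gel, poor in protein and vitamins, they are possibly just malnourished.

Now take worm larvae. They tolerate great dilution of live bacterial food, yet can arrest after a small dilution of heat-killed food, probably because heat spoils nutrients. In both examples, the experimenter imposes one hardship and may unknowingly deliver two.

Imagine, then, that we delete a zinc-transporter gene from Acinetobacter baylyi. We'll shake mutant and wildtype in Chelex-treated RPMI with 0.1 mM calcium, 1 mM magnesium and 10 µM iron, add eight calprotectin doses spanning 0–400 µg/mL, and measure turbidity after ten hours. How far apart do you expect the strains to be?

Once again we're laying a challenge on top of a processed diet, where any overlooked lack can govern growth. Zinc withdrawal is our intended hardship, like separation or dilution. The extra one is manganese withdrawal, because the resin and the protein each take both metals. And notice that our control suffers it too. Wildtype's zinc transporter is no cure for manganese hunger, so the curves may lie close together, even coincide, and we'd dismiss the gene.

For the pups you would provide a complete diet. Here you must keep one deficiency on purpose. Put 25 µM final manganese throughout the main dose series, and add no zinc. Our highest dose ties up about 17 µM, so some manganese always remains. Laboratories don't all get the same result, so test it yourselves beside wells with neither metal, 25 µM zinc, and both. You are looking for a mutant that drops behind on manganese alone and rejoins wildtype when zinc comes back.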